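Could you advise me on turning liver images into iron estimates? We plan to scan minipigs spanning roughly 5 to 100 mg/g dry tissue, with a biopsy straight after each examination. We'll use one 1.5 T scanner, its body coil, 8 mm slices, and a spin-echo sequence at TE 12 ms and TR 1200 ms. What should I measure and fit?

Many people would fear that the most loaded livers will vanish into background, but your 12 ms echo allows measurement to about 115 mg/g.

The customary measure is liver signal divided by muscle signal, which brings a second measurement's variation into every result. That harms precision when the reference fluctuates by itself more than it corrects for the instrument. It happens on a stable scanner at short TR, especially below about 34 mg/g, possibly because muscle recovers too little between pulses. You are using 1200 ms, however, where the ratio does as well as liver alone or slightly better.

So use the ratio. On a central slice, draw a region of about 10 × 10 mm in uniform liver, clear of vessels and artifacts, and a matching one in paraspinal muscle. Divide the mean intensities to obtain R, fit ln(biopsy iron) = a + b × R, and estimate iron as exp(a + b × R).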